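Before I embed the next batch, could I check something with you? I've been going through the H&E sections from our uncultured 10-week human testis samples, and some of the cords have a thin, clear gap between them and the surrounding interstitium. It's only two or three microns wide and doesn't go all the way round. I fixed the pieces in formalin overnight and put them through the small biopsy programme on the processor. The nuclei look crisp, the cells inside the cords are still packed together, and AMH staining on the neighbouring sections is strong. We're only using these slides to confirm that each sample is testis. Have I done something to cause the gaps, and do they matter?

You haven't done anything wrong, and the gaps don't matter for confirming that the samples are testis. They are ordinary retraction artefact. The compact cords and the loose, watery interstitium shrink by slightly different amounts during dehydration and wax infiltration, so they part a little at the boundary. This is very common in formalin-fixed fetal testis.

Crisp nuclei and closely packed cells show that the tissue is well preserved, and cords with strong AMH staining settle its identity. Embed the next batch the same way.

It's worth keeping a photograph of the gaps as a baseline, so that nobody mistakes the same artefact for a culture or treatment effect later.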